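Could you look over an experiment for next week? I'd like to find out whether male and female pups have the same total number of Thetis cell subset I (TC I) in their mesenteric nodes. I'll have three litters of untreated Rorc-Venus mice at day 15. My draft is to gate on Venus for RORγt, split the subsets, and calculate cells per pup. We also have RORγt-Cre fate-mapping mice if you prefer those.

Move Venus to the end of your analysis. Placed first, it will cost you about 40–50% of TC I in these nodes, and RORγt-Cre leaves most of those same cells unlabelled. An apparent sex difference could then reflect expression alone.

Here is a workable replacement. From live CD45-positive singlets, remove Siglec-F-high cells and any staining for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C. Count all remaining MHC class II-high, NCAM1-positive cells. Compare males and females on that total, showing the fractions with and without Venus next to it.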